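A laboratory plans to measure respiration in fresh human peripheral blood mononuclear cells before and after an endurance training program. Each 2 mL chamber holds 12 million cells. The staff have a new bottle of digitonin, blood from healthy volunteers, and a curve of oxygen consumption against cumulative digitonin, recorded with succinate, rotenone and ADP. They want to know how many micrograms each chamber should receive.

Let C be the true capacity with saturating complex I and II substrates. In healthy cells of this type, ADP-stimulated respiration (P) and uncoupled respiration (E) both approximate C.

ADP reaches only permeabilized cells. If their fraction is f and intact cells respire at a lower rate R, then roughly P = fC + (1 − f)R. FCCP enters every cell, so insufficient digitonin gives E > P.

Excess digitonin depresses E first. True electron transfer capacity cannot be less than the respiration it just supported, so E < P signals an artifact. Greater excess lowers both. The correct dose therefore satisfies two conditions: E/P ≈ 1, and neither rate has fallen. The cumulative curve never measures E, is biphasic, and peaks at too high a dose.

Accordingly, test 24, 36, 48, 60 and 72 µg in separate chambers, incubating for 15 minutes with pyruvate and malate. Add ADP, glutamate and succinate for P. Titrate FCCP for E, avoiding overshoot and oligomycin, which can also lower it. Subtract respiration remaining after rotenone and antimycin A, then apply both conditions.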